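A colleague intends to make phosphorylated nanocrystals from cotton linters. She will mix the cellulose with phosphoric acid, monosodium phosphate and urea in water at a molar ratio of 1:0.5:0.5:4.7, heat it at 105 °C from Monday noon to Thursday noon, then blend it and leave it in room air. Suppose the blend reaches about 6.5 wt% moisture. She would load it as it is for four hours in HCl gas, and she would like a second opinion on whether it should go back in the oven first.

Load the blend without redrying it. The plan is sound as written.

There is a real failure to look for when reviewing this kind of preparation. Cotton that has had only a shortened cure with urea and these phosphates turns black almost the moment HCl gas reaches the unwashed solid. This happens at room temperature and cannot be reversed. Leftover urea or its breakdown products are probably responsible, though it is also possible that extra water takes up the acid quickly enough to heat and char the fibers. That second possibility could make a reviewer uneasy about any moisture gain.

However, Monday noon to Thursday noon is 72 hours at 105 °C, which is the full cure. Material treated that way hydrolyzes without blackening at about 6.5 wt% moisture. The hydrolysis also needs that water, so another spell in the oven would remove something useful.

She should work through these steps.

1. Combine the cellulose, phosphoric acid, monosodium phosphate and urea in water at 1:0.5:0.5:4.7, counting the cellulose as moles of anhydroglucose units.
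2. Keep the mixture at 105 °C until Thursday noon with the fumes vented, however dry it looks earlier in the week.
3. Accept a slightly brown surface over a colorless interior, since that is how a full cure normally leaves it.
4. Blend the solid and let it take up moisture from the room. The figure of about 6.5 wt% refers to the whole mixture, including the salts.
5. Transfer it unwashed to the gas reactor and hydrolyze for four hours in 1.1 bar HCl at room temperature, with the lab's usual precautions for corrosive gas. Any brown tint will deepen only a little.

Her timetable already contains the protection this batch needs, so I would approve it with no added drying step.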